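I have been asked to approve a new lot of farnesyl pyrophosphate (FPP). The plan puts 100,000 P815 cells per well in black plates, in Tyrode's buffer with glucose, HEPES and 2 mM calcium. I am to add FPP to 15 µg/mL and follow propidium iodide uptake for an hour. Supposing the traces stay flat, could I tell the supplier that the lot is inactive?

That would assume that what I pipette is what the cells receive, although the compound must first cross a solution containing something that can precipitate it. Whenever that happens, sound material can look inert. An ingredient is especially easy to overlook if the response also requires it.

Calcium is such an ingredient here. Killing depends on it, but FPP can precipitate in its presence, probably leaving less for the cells. In Tyrode's, P815 cells need about 30–60 µg/mL before death is detectable. A good lot could therefore do nothing at 15, and I would be rejecting it for no reason.

For a fair test, the cells should meet FPP first and calcium last, which brings the threshold to about 9–12 µg/mL. I will wash twice in calcium-free PBS, plate in 80 µL of 0.9% NaCl with the dye, and take a baseline. Then I will add 20 µL of 5× FPP in saline, wait ten minutes, and start the reaction with CaCl₂ at 2 mM. Since saline and Tyrode's differ in several ways, I will also try both orders in saline. I will question the lot only if a series from 6 to 30 µg/mL stays flat with calcium added last.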